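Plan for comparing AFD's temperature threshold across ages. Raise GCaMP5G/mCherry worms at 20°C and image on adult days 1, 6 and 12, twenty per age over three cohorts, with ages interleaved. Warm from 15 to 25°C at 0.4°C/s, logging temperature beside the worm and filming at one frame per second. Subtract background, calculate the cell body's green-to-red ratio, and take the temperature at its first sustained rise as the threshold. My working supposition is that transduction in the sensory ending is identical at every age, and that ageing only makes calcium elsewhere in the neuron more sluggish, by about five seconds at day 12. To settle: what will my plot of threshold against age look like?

The plot will show threshold rising with age, with day 12 about 2°C above day 1, even though the true sensory threshold has not changed. Day 6 will fall between them if the slowing develops gradually.

The question is whether a delay in the cell body is large enough to matter at this ramp speed. The analysis assigns whatever temperature has been reached when the cell body responds, so every second of delay adds 0.4°C. Five extra seconds therefore adds 2°C. If young animals read roughly 18°C, for example, old ones will read roughly 20°C. That is a fifth of the whole ramp and is comparable to the shift caused by changing the cultivation temperature by a few degrees. It could easily be mistaken for altered temperature memory or reduced sensitivity.

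The existing controls do not remove it. The mCherry ratio corrects for movement and expression level, the probe gives the correct local temperature, and interleaving guards against session effects. The lag belongs specifically to the older animals and always pushes upward. Each frame spans only 0.4°C, so the five-frame shift will be resolvable, and more worms will only make it look more convincing.

The plan should change so that calcium is measured at the sensory ending, at a higher frame rate, with the cell body recorded alongside where possible. Each age should also be tested at several ramp speeds. The same five-second lag would add 1°C at 0.2°C/s and 0.25°C at 0.05°C/s, whereas a real threshold difference should persist. Very slow ramps allow AFD to adapt, so ages must be compared at matched speeds. Under the working supposition, thresholds at the ending will be flat across ages, and the gap at the cell body will shrink toward zero as the ramp slows.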